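A screen built around some forms of a target can overlook the others. Standard genome repeat searches, for example, recognise scattered elements and short repeating units, but can miss long tandem arrays. The repeat total looks believable, while the arrays are left among the supposedly unique sequence.

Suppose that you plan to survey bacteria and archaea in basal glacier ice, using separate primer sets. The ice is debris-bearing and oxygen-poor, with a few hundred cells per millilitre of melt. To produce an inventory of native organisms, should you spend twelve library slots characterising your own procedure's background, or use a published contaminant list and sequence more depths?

The list has a restricted repertoire too, having come mainly from bacterial surveys. Its equivalent of the tandem array is archaeal DNA, which also occurs in extraction blanks. An introduced methanogen would land among the natives and look convincing in oxygen-poor ice. Whether your procedure introduces any is unknown, and neither the list nor the chemistry can tell you. Unlike missed repeats, this cannot be settled by searching the same data again, so spend the slots.

1. Prepare field, rinse water, extraction and no-template controls.
2. Sequence each with both primer sets, even without a band.
3. Compare exact variants before filtering, checking overlaps for spillover from samples.
4. Report archaea as probably native only when they recur in ice and are absent from controls able to detect them.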